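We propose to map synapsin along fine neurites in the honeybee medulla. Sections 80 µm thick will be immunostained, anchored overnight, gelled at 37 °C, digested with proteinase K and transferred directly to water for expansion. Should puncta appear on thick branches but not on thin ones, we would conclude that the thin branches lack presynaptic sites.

The proposal treats a damaging step as the end of all opportunity to detect the target. Yet detection often needs only a durable remnant. Alkaline extracts of tuberculosis cultures, for instance, can sequence well after clean-up, for unknown reasons, although alkali separates the paired strands that library preparation requires.

Your remnants are the anchored protein fragments. Left without fresh label, small puncta could fade below detection and be declared absent.

Digested bee brain can still bind antibody, possibly at surviving epitopes, and a second round can improve signal substantially. Before expansion, wash in PBS and repeat the primary (1:50) and secondary (1:250), for two days each at 4 °C, with washes after both. Include a control never exposed to primary, and only then score the thin branches, checking any negatives with an active-zone marker because some boutons lack detectable synapsin.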